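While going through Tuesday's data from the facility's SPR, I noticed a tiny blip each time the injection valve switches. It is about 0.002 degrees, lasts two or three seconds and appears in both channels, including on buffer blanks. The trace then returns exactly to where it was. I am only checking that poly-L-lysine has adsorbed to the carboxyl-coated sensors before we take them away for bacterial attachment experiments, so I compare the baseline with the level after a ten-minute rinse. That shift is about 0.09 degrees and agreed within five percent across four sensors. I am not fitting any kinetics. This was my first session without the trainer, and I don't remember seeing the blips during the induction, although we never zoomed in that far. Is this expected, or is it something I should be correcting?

Yes, this is expected, and you don't need to correct it. Switching the injection valve briefly disturbs the pressure and flow in the cell, which the SPR registers as a tiny blip. Yours coincides with the switch, appears in both channels and in blanks, and returns to the same level, just as a valve transient should. It was very likely there during your induction too, invisible at that zoom.

It has no effect on your measurement, because you compare two settled levels and the blip is over within seconds. A shift of 0.09 degrees that survives a ten-minute rinse and agrees within five percent across four sensors is good evidence that the poly-L-lysine has adsorbed reproducibly.

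When you read off the levels, average 30 to 60 seconds of flat trace in the same buffer, clear of any valve switch. Tuesday's data are fine as they stand, and you can go ahead with the bacterial attachment experiments.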